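Why might a neuron fail to grow an axon? In cultured rat sensory neurons, a fragment that dislodges the scaffold protein AKAP9 from the Golgi suits brief experiments. Over several days it reduces survival, possibly by accumulating there, and dying cells get scored as failures to regrow. A tool applied for long enough can disable more than its intended target.

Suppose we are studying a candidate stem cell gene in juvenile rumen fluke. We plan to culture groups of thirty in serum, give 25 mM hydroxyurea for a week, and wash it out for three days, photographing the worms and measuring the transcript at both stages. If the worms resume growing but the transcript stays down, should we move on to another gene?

Notice that we would be judging a gene by what cells do after sustained, concentrated treatment. Injury mounts with dose and time, and removing its source need not undo it. The stem cells correspond to the neurons, and the missing rebound to the missing axon. We could abandon a good gene because the cells expressing it were out of action.

In rumen fluke this is a suspicion, but it has a close precedent. In juvenile Fasciola, this regimen does not act as a reversible arrest. Growth resumes within three days of washout while EdU-labelled nuclei remain scarce, so a neoblast transcript is expected to stay low.

Next, therefore, give treated and age-matched untreated worms a final 24-hour EdU pulse at both stages, and measure established stem cell markers. Keep the candidate if it stays down with them. Then try lower doses, shorter exposures and longer washouts, demanding a rebound only where labelling comes back.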